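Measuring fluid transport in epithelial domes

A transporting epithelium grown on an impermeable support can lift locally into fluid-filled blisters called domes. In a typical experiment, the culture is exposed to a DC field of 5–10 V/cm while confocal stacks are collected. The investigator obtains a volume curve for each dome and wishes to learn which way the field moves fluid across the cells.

Volume alone can give the wrong direction. The field also causes electrotaxis, the directed migration of the surrounding sheet, and domes in a moving sheet tend to deflate. With migration stalled, they inflate, as cysts of the opposite polarity do. Tracking movement exposes this confound, but removing it requires holding the sheet still.

Partial PI3K inhibition achieves this. Titrate LY294002 on flat monolayers at the working field, aiming for zero velocity along it. Kidney cells need roughly 25 µM, and an excess reverses their travel. Remove drug-absorbing silicone stencils, preincubate for one hour and maintain the dose throughout. Include stimulated and sham cultures, both treated and untreated.

Because arrest may be uneven, measure motion around each dome. Apply a single threshold, derived from shams blind to volume, and report domes exceeding it separately. Express the remaining volumes relative to baseline and compare them with treated shams.

The result supports a direction rather than a rate, since the evidence comes from one cell line and the inhibitor may affect transport. Confirm it by testing whether ion transport blockers reduce the swelling.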